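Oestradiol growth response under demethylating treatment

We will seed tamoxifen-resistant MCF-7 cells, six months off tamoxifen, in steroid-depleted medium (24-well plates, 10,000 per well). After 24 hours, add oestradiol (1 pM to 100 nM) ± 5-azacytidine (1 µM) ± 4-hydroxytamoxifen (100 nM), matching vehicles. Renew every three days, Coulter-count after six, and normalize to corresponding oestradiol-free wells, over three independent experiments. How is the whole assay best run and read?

Let's start with what runs out. Azacytidine hydrolyses with a half-life of roughly ten hours or less, so we are giving two pulses. Is that enough? Roughly a third of cycling cells are in S phase at each addition, more enter while drug remains, and lost methylation is inherited. With doubling every 40 hours or so, we get three to four divisions, enough for partial demethylation to affect growth.

Next comes space. Those divisions take us to roughly 100,000 to 200,000 cells, against a capacity of around 400,000. Crowding would compress the response only if doubling approached 30 hours, which we would see in the wells.

Then we have leftover steroid after just one day's depletion. Even 100,000 occupied receptors per cell hold only about 2 fmol per well, or 2 pM in a millilitre. Carryover and lingering signalling may blur the lowest doses, but should not erase a curve extending to 100 nM.

We can therefore run the assay as planned, using washed cells, phenol-red-free medium and fresh azacytidine at each feed. We divide each count by the oestradiol-free count with the same drugs, and plot against log oestradiol, keeping raw and starting counts to reveal toxicity or net loss. A changed curve with azacytidine indicates altered oestradiol responsiveness, though attributing that to demethylation requires a methylation measurement. Opposition by 4-hydroxytamoxifen supports receptor dependence, and because the ligands compete, we expect that block to weaken around 10 to 100 nM oestradiol.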